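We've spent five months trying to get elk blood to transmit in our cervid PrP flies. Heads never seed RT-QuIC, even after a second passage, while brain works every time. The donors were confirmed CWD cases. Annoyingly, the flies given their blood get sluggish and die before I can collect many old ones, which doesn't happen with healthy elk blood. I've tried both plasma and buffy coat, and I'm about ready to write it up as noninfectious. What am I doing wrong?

My best bet is that the blood is transmitting and your readout is missing it. In PrP flies, infected blood can speed climbing decline and death while heads stay RT-QuIC negative, even after a second passage, so don't write it up as noninfectious. The possibilities, likeliest first, are these:

1. Blood prions cause disease with little seed that your RT-QuIC detects. They may differ from brain prions in amount or form, so the brain control doesn't validate this endpoint for blood. Make blinded climbing and survival your main readouts, and don't let negative heads overrule them. You can try PMCA on stored heads, but only a positive is informative.
2. Sick elk blood is toxic for another reason, such as inflammation, bacterial contamination or different handling. Match the controls for anticoagulant, fraction and storage, and include elk ill from other causes if you can.
3. You're sampling the wrong flies. The most affected die uncollected, leaving heads that are too young or from the least affected survivors. Check daily, freeze moribund flies with age-matched controls, and take scheduled samples from separate vials, though even these may not seed.

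The quickest way to separate these is to feed CWD and healthy blood to both PrP flies and flies with the same driver but no PrP. Use several donors, about six vials of 15 per group, and diluted brain as the positive control. Test climbing twice weekly, fit one slope per vial, and compare survival by log-rank test. Harm confined to PrP flies given CWD blood supports a prion effect, whereas equal harm in both lines points to ordinary toxicity. Meanwhile, spike a weak brain seed into your negative head homogenates and test a few dilutions to check for inhibition.

Look back at your second passage records too, because if those flies also died early, you may already have evidence of transmission. Repeat that passage using heads from sick flies, scoring climbing and survival. Use heads from flies fed healthy blood as controls, plus heads from exposed flies without PrP to control for leftover inoculum. A defect that transfers only from exposed PrP flies is hard to explain by carried-over toxin.

If it passages, report transmissible, PrP-dependent toxicity without detectable seeding. That isn't formal proof of prions, so also run an amplification assay directly on the donor blood. If it doesn't passage and PMCA is negative, report toxicity without demonstrated transmission. Cervid PrP mice would then be the best independent test.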